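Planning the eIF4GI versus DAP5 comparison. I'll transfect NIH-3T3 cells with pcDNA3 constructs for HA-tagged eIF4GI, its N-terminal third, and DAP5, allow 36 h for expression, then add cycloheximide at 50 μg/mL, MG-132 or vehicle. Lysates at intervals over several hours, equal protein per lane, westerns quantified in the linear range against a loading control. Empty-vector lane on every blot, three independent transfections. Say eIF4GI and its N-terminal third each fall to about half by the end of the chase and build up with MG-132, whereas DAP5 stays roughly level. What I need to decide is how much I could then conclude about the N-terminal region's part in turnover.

These are tagged, plasmid-expressed proteins, so could the pattern belong to the constructs alone? HA is only nine residues, has no lysines and is common to all three. If it or the expression system were driving degradation, DAP5 should fall too. Overexpression could shift absolute half-lives, but I'm comparing proteins under the same conditions, and a tag-driven effect that hits both eIF4GI constructs while sparing DAP5 is unlikely.

Loss under cycloheximide together with accumulation under MG-132 points to proteasome-dependent turnover. The N-terminal third behaves like the whole protein, so it needs nothing from the remainder to be degraded. DAP5 resembles the C-terminal two-thirds of eIF4GI and lacks that N-terminal region, so its stability fits, although as a separate protein it isn't a true deletion test of necessity.

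I could conclude that the N-terminal third is sufficient for proteasome-dependent turnover in these cells, with a half-life of roughly the chase length, and that it probably accounts for much of why eIF4GI is less stable than DAP5.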